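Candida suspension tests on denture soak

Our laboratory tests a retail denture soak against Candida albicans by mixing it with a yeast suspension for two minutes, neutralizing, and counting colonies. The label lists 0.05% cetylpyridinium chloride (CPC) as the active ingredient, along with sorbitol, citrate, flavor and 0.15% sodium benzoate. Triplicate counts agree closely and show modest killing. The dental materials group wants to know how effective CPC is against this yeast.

These counts describe the soak. Ingredients that kill nothing can still suppress an antiseptic, so CPC itself may be much more potent. Close triplicates cannot reveal this, because every tube shares the same ingredients.

1. Read the whole label for possible antagonists. CPC is cationic, so suspect aromatic or hydrophobic anions first. Benzoate can weaken it, probably by encouraging micelles that leave less surfactant free.
2. Compare molar amounts, using mM = 10,000 × percent (w/v) / molecular weight. CPC (340 g/mol) is about 1.5 mM and sodium benzoate (144 g/mol) about 10 mM, so the suspect is in ample excess.
3. Test 0.05% CPC alone, CPC plus each suspect at its product concentration, and the soak side by side. This is the essential step, since it measures both the active's potency and what each addition takes away. Include a CPC-free vehicle if possible, but remember that an inactive vehicle can still inhibit.
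4. Match CPC concentration, pH, organic soil and contact time, because each affects killing.
5. Neutralize promptly. Confirm for each mixture that yeast can be recovered after neutralization, so that carryover does not exaggerate the kill.
6. Calculate log10(control count / treated count) with identically processed controls. A drop beyond replicate variation after adding an ingredient indicates antagonism. If both treatments leave no colonies, shorten exposure or dilute both, since empty plates hide differences.
7. Compare the rebuilt mixture with the soak. A remaining gap suggests another interaction or a different CPC content.

Until then, report the result for the formulation and say that it probably understates CPC alone. Evidence for benzoate antagonism is limited and comes from virus work in vitro, so step 3 must establish whether it holds for Candida. Apply no correction factor.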